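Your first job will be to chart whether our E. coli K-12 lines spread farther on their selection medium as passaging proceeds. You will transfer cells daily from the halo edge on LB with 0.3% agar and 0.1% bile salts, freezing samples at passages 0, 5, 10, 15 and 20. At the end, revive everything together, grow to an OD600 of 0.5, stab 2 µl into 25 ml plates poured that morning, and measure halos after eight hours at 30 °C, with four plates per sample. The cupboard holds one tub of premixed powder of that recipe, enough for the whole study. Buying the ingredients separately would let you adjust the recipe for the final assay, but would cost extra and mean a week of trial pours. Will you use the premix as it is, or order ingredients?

A halo shows how far enough cells have travelled and multiplied to cloud the agar. Faster swimming, better chemotaxis, quicker growth and greater bile tolerance could all widen it. If we wanted to claim that swimming itself had improved, we would need to separate those, perhaps with bile-free plates. But we are asking whether the lines spread farther on their selection medium, and any of those routes counts as a yes.

Could we get wider halos without any change in the cells? Softer or wetter agar would do it, but we are using one tub, a fixed volume and plates poured the same morning, so that variation should not track passage number. Reviving everything together and matching the OD600 likewise deals with inoculum size and recent bile exposure, and four plates per sample will show us the remaining scatter.

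The better argument for an adjustable recipe is that this one might conceal a real gain. If bile stopped spreading altogether, all the samples would look alike. However, K-12 generally grows at this concentration, and daily transfers from the halo edge will show us how it spreads long before the final assay. A small ancestral halo would simply leave room for improvement. At the other extreme, fast lines might reach the plate wall and become indistinguishable. Eight hours at 30 °C limits that risk, and if the passage plates suggested otherwise, the remedy would be an earlier reading, which needs no new ingredients.

So the money and the week of trial pours would buy us the freedom to measure spreading on a medium the lines were never selected on, which our question does not call for. I am confident that we should use the premix as it is.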